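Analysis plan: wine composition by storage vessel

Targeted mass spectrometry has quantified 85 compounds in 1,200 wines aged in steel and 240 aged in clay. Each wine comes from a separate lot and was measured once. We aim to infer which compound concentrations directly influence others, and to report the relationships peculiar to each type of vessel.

The steel data will be resampled differently for the two questions. Throughout, an edge's frequency is the fraction of resamples whose fitted causal graph contains it. Clay frequencies will always come from draws of 240 with replacement.

Steel-only edges will be scored as steel frequency minus clay frequency, using steel draws of 1,200 with replacement. A simple comparison of two graphs would mistake weak common edges for steel-only ones. However, cutting steel to 240 would also hide real differences, which is usually the greater harm.

Clay-only edges will be scored as clay frequency minus steel frequency, using steel draws of 240 without replacement. In this direction, matching leaves the clay evidence intact while tending to shrink what is subtracted. We expect equal or better AUROC.

Because this approach rests largely on sparse, linear Gaussian systems, we will first simulate plausible wine networks at both sizes. We will check AUROC and precision-recall area in each direction, with and without orientation, and set cutoffs by F1. The report will note that some steel-only candidates may still be shared.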